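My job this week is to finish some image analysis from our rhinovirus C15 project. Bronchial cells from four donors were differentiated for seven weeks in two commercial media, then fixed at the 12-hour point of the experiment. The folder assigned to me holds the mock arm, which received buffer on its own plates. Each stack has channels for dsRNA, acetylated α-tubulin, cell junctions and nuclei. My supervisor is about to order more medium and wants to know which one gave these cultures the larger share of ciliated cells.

The virus and the time point make me stop for a moment. After 12 hours of rhinovirus C infection, a ciliated cell can have its tubulin spread through the cytoplasm and show no tuft, although its nucleus is still FOXJ1-positive. If I were classifying infected cells, I would use FOXJ1 for identity and treat the cilia as a separate observation. I would also test that against mocks, since the evidence is slim and other labs have had varying results.

But everything in my folder received only buffer, on separate plates. There is no infection to take the tufts away, and at seven weeks these are mature cultures. I can count in the normal way with the channels I already have.

First I'll have someone code the filenames so that I don't know which medium I'm looking at. I'll confirm that the acquisition settings match and that each stack reaches above the tips of the cilia, and I'll sample the same number of fields from each insert.

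Next I'll outline cells in the junction channel. Those surface cells are my denominator. Nuclei would be a poor substitute, because one medium might produce more basal cells than the other.

Then I'll choose a single tubulin threshold and mark each outlined cell as tufted or untufted. Where a tuft hangs across a border, I'll follow it to its base in the side view.

For each insert, the ciliated fraction is tufted cells divided by all scored surface cells. I'll average the inserts within each donor and medium, break the code and subtract one medium's value from the other's for each donor. That gives me four paired differences, and I'll show all four with their mean.

I see no reason to restain. The tuft count answers the question my supervisor asked.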